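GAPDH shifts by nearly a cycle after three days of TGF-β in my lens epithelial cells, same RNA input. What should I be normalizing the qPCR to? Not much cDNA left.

Use the geometric mean of two other genes. I'd try TBP and RPLP0, with HPRT1 or PPIA as a backup. GAPDH may really be changing, since TGF-β promotes glycolysis. Avoid ACTB and tubulin, which can shift during EMT.

To save cDNA, dilute an aliquot fivefold and test three candidates in 10 µl duplicates on a few control and treated samples, keeping the pair whose means differ by less than about 0.3 to 0.5 cycles. Reserve enough for your targets first.

If all the candidates move along with GAPDH, suspect RNA quantification or reverse transcription, and remeasure any remaining RNA by fluorescence. If you can only afford one gene, run RPLP0, which tolerates dilution well, and treat changes under twofold cautiously.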